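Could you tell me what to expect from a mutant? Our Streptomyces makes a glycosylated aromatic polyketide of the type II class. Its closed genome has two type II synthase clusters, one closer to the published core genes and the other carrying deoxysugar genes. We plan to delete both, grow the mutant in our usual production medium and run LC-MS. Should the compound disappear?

You have two candidates ranked by resemblance, which can mislead, probably because conserved genes record descent better than they record products. The lower scorer, with its sugar genes, could be making the entire molecule. Labs differ on whether such rankings fail, so any later claim about an individual cluster would need checking with a single knockout.

For a wrong ranking to spoil this experiment, though, it would have to decide which cluster you leave intact. You are removing both, and the closed genome offers no third. Whichever builds the backbone will be gone. Make the double deletion as planned, run it beside the parent, and expect the compound to disappear.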